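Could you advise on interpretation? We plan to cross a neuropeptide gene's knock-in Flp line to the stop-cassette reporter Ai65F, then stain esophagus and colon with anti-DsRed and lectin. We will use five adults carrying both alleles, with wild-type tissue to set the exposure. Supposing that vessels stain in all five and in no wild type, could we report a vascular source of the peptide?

Your comparison never tests whether the thing that is supposed to be inactive really is. Inactivation can leave a remainder, and sensitive detection turns that into a convincing positive. Irradiated soil, for example, can harbor survivors whose colonies get counted as the strain that was added. Those colonies are real, and it takes uninoculated soil to show that they would have grown anyway.

Your equivalent of uninoculated soil is a mouse with the reporter and no Flp. Wild types cannot make tdTomato at all, the antibody only confirms the protein's identity, and background can recur in all five animals. You could pass every planned check and announce a source that doesn't exist.

Ai65F can label vessels in the esophagus, stomach, colon, bladder and trachea without Flp. This rests on one laboratory's observations and has no established mechanism, but it makes your supposed result probable background. Examine both organs in reporter-only mice, matching reporter copies, staining and exposure. If their vessels stain, say so and do not attribute the signal to your gene. A vascular claim would then need independent support, such as in situ hybridization.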